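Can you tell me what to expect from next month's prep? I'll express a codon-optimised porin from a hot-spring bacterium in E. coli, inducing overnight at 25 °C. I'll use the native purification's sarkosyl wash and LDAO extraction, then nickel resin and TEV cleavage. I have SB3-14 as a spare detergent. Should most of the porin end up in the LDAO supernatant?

Rare codons would be most people's first concern, and your optimised gene deals with them.

I'm less sure about borrowing a pretreatment from a different host. What a membrane meets first can determine what dissolves from it second, even if the protein was made correctly. So your porin may extract well, as many do, or it may sit in the sarkosyl pellet, resist your spare detergent too, and look like a folding failure.

For reasons unknown, sarkosyl can make a porin from E. coli membranes insoluble in detergent that would have extracted it directly. With evidence from just one protein, I can't give you odds.

Find out on a small scale. Extract total membranes with and without the wash, using LDAO, 1% SB3-14 and 5% Elugent, and blot the same share of every fraction. If the wash lowers recovery, omit it before questioning the folding. Don't adopt SB3-14 without a trial digest, as it can inactivate TEV protease.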